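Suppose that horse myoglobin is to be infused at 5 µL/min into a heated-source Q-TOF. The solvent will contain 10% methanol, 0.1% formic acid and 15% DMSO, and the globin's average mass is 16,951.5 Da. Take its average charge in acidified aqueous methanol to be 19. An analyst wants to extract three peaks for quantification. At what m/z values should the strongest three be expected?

The reference value belongs to a different solvent from the sample's. A charge distribution reflects the spraying conditions as well as the molecule, so an added component can carry the signal away from its reference position.

Ignoring the DMSO would put the selection at 18+ through 20+. Assuming that a slowly evaporating solvent must supercharge would put it higher still. Both choices risk sampling the envelope's flank and understating the assay's sensitivity.

As a matter of observation, roughly 5–15% DMSO can lower charge even after acid has unfolded the protein. Compaction is a suggested explanation. For 10–15% DMSO, multiply the reference charge by 0.85–0.9, which gives about 16–17, a loss of two or three. Using m/z = M/z + 1.007, a reasonable first choice is 18+, 17+ and 16+, at 942.8, 998.2 and 1060.5.

Laboratories do not all find this shift, so the estimate must be checked. Record the full envelope in the actual solvent with the final source settings, and keep the three adjacent states whose summed intensity is greatest.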